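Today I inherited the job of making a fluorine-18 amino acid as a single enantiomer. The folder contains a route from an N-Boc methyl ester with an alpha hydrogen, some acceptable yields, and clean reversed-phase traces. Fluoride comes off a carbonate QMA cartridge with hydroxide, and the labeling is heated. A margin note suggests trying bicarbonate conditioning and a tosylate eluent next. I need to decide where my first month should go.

I should make the N-trityl tert-butyl ester first, because it can hold its configuration even with hydroxide. Boc with tert-butyl is my fallback, at some cost in enantiomeric purity. Our present compound probably ends up close to racemic, which those achiral traces would never show.

The margin note won't rescue it. Tosylate carries base off the resin, and more so after bicarbonate, so I'll rinse with water alone. Since the evidence for this precursor order is thin, I'll run chiral HPLC before and after labeling, once a racemic standard separates.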